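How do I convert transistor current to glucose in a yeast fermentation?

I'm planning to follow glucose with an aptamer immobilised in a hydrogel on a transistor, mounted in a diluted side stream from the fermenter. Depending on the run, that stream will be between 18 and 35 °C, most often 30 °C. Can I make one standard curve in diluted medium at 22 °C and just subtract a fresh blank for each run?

The signal in these devices arises when the target changes the aptamer gel. In the cortisol version, output falls as gel capacitance rises, and rises as it falls. In buffer, temperature alone can flip that response or abolish it, even though the aptamer still binds in solution and the blank looks much the same. Blank subtraction repairs neither failure. Whether your glucose sensor does this in medium is something to settle before trusting one curve, since a silent sensor would look like exhausted sugar.

Take one device through 18, 22, 30 and 35 °C. At every step, measure your diluted medium with no glucose, a mid-range amount and a nearly saturating amount, each in triplicate. Do the same with a strand that doesn't bind glucose, and subtract its response. Don't skip the mid-range amount, because affinity moves with temperature and saturation masks that.

Use your single curve if both amounts give the same signed change at all four temperatures. If not, my first attempt would be the simple one: keep the aptamer, jacket the side stream at a temperature with a strong response of either sign, and make your curve there.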